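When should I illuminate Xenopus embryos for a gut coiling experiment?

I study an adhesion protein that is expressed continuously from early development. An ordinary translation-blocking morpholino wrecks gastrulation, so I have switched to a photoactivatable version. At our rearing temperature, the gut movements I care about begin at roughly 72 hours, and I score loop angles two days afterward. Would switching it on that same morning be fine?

Protein made before you illuminate keeps working until it is degraded. Your loop angles will therefore change only if the morpholino has been freed, has bound its message, and has had time to let that supply run down. This can take close to a day, so activation that morning could give normal guts even if the gene is essential.

Use illumination time = event onset − lead time, with 22 hours as a first guess at the lead. For you, that means about 50 hours. Bracket it with groups at 44, 50, 56 and 62 hours, and keep the latest that gives a convincing defect with earlier anatomy intact.

That starting value rests on limited experience with zebrafish polarity proteins. Turnover in a frog may differ, and a short-lived protein could need far less time. Check by staining embryos at 72 hours, especially before believing a negative result.

Also confirm that very early illumination reproduces your gastrulation defect, and raise injected siblings in the dark until scoring, because cages can leak.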